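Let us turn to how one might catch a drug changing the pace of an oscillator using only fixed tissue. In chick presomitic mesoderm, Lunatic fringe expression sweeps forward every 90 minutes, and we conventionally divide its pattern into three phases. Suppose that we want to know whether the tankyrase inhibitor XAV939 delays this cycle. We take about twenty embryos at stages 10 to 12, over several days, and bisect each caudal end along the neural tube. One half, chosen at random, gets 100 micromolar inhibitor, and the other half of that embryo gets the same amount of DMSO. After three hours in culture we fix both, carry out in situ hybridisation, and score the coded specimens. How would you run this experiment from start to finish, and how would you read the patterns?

My first thought is whether handling alone could separate the halves. The two sides normally oscillate in step, and the clock continues in explants. Both receive the cut, medium and solvent, so an artefact would need to shift one by roughly 30 minutes and consistently favour the drug side. Randomisation makes that implausible, and a few DMSO–DMSO pairs would show the background mismatch.

I also wonder about the compound, since 100 micromolar is high and could precipitate or stress tissue. I would inspect the medium for crystals, keep DMSO matched and ideally below 0.5%, and check morphology and Axin2 reduction in spare pairs. Lower doses would help attribute any delay to Wnt inhibition.

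I would bisect cleanly down the midline, retaining ectoderm and equal tailbud tissue, and record the starting somites. I would place the halves in the same orientation on filters over separate wells of warm medium, culture them humidified at 37–38°C, and fix both simultaneously at three hours. Each pair would be hybridised and developed identically, then scored coded for phase and new boundaries.

I would read broad caudal expression as phase I, a band in the middle as phase II and a narrow rostral band as phase III. Controls complete about two cycles, so a treated half consistently one phase behind indicates roughly a 30-minute delay, or a period near 110 minutes if slowing is uniform. Because phase III precedes the next phase I, I would use boundary counts and a shorter culture to distinguish a lag from an advance or a whole missed cycle. The design should reveal such a delay, while matching patterns would exclude only shifts large enough to score.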